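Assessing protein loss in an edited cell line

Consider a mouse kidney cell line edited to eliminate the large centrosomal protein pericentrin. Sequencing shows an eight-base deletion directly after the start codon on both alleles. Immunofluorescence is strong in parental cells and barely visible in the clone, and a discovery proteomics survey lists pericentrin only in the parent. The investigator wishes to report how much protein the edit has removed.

Weak staining in such a clone should be regarded as possibly real until it has been compared with a null lacking the transcript. Messages with very early frameshifts can escape nonsense-mediated decay and produce protein, probably from a downstream in-frame ATG. This can happen even when that ATG lies hundreds of bases away, beyond many out-of-frame ones. Missing peptides do not exclude it, because identifications are not proportional to abundance. Using the clone as a blank would therefore risk exaggerating the knockout and understating protein in every sample.

Proceed as follows, giving priority to steps 4 and 5.

1. Quantify the mRNA by qRT-PCR. Normal or elevated levels leave translation plausible.
2. Locate the next in-frame ATG and list the domains and epitopes its product would keep. Allow 0.11 kDa per skipped codon, remembering that a large truncated protein may look full length on a blot.
3. Test several antibodies and check whether the signal lies in the expected place, here the centrosome.
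4. Generate an independent null, preferably a whole-gene deletion. Confirm that the transcript is absent, and examine the locus for unintended rearrangements.
5. Stain parent, clone and null together. Include overexposed images of cells that are normally brightest. Signal found in the clone but missing from the null indicates residual protein.
6. Calculate the remaining fraction as (M − N)/(W − N), where M, N and W are mean unsaturated intensities for clone, null and parent. If clone and null cannot be distinguished across replicates, treat the signal as background.

When no null is available, subtract only independently measured background, such as a control without primary antibody. Report the rest as possible residual protein and describe expression as strongly reduced. A normal phenotype would not establish that the protein is dispensable.

Residual expression may reach roughly 10% of normal. This estimate derives from one large protein with unusually sensitive antibodies, and the mechanism was inferred. Other genes may leak more or not at all, so each needs its own comparison.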